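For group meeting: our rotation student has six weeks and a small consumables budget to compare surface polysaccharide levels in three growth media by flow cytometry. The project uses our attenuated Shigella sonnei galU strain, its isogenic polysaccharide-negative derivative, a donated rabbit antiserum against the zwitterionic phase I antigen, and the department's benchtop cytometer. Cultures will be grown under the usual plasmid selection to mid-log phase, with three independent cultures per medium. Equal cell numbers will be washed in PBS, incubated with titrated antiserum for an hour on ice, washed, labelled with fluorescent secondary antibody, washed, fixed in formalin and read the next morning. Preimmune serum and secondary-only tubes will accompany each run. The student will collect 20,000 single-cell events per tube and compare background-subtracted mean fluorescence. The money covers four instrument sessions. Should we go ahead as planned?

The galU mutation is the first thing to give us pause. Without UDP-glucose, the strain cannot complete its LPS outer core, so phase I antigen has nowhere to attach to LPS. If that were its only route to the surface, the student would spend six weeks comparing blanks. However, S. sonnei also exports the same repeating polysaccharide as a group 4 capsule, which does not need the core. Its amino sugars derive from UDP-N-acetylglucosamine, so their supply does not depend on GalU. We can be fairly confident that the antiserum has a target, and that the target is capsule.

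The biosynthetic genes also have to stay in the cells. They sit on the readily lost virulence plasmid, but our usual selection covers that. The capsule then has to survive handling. Would we know if it did not? With no chains tied to the LPS core, our whole signal rests on material that may be loosely held through three rounds of washing. A culture that shed its capsule would look like one that made little, and none of our negative controls would separate the two. Formalin at the end cannot retain what has already been poured away.

Adding it first might help. This zwitterionic polymer carries amino groups, which formaldehyde could cross-link to neighbouring chains and surface proteins. The same reaction could damage epitopes, so the benefit needs testing.

We should spend session one on that comparison. The student will split several cultures, staining half of each live and fixing the other half in dilute formalin in PBS after one gentle spin, before any washes. The polysaccharide-negative strain will get both treatments to expose nonspecific binding. If prior fixation gives a stronger, steadier specific signal, it becomes the method for the remaining three sessions. Weak live staining alone will not count as little capsule.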